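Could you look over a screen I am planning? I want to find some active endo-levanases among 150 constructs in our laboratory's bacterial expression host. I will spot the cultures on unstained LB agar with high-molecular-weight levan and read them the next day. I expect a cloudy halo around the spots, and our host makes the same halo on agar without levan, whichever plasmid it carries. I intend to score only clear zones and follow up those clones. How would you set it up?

Your scoring rule suits this host. Ignoring cloudiness can lose active clones in some systems: E. coli BL21(DE3) expressing BT1760 can form a turbid, oligosaccharide-containing halo on levan of roughly 5 MDa. But turbidity is worth scoring only when it requires both levan and active enzyme. Yours appears without levan, so it cannot by itself indicate digestion.

1. Dialyse the levan to remove small sugars, and pour LB agar containing it at 5 g/L. Add your antibiotic, plus 0.5 mM IPTG if the promoter needs it.
2. Spot 5 µL of each overnight culture, with an empty-vector control on each plate. If you have purified endo-levanase, add a reference spot of about 20 µg in 5 µL. Duplicate the spots on levan-free agar to check that any clearing in your host depends on levan.
3. Leave the plates overnight at room temperature, and record clear zones that the empty-vector control lacks.
4. For each candidate, cut small plugs from the clear zone, its border, distant agar and the control. Melt them at 100°C.
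5. Put 0.5 µL of each on a silica thin-layer chromatography plate, next to levan, fructose, sucrose, 1-kestose and nystose standards.
6. Working in a fume hood, develop the plate twice in chloroform, methanol and water, 90:65:15 by volume.
7. Dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat it for 10 minutes at 120°C.
8. Compare the lanes. Undigested levan sits at the origin, and an oligosaccharide ladder absent from distant and control plugs indicates endo-cleavage. Fructose alone points to exo-cleavage, though lengthy endo-digestion releases it too.

A clone without clearing is not proved inactive, and chromatography or a reducing-sugar assay can settle any that you particularly care about. For this screen, leave the cloudy halos unscored and take forward the clear-zone clones that give a ladder.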